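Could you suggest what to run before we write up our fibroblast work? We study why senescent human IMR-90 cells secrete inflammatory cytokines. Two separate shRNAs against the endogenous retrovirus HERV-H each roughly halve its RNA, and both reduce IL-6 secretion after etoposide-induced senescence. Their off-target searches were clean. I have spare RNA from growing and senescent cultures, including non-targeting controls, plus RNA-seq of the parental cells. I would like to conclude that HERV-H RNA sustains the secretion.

Use the spare RNA to see whether other retroviral families dropped too. Their promoters can respond to NF-κB and interferon, so removing one source of stimulatory RNA might turn down several. Both hairpins would trigger that loop, so their agreement cannot rule it out. The loop remains a hypothesis, but the breadth of your knockdown is easy to measure.

From the RNA-seq, pick about five expressed or senescence-induced families, deliberately including some unrelated to HERV-H. Cluster each family's aligned copies and design primers to the least variable stretches, checking that they cannot amplify HERV-H. Run them alongside HERV-H for each hairpin, in growing and senescent cells, with controls lacking reverse transcriptase.

Compute the fraction left as 2^(−ΔΔCt), using stable reference genes and the matching non-targeting sample. Decide beforehand what drop matters, and call a family unaffected only when its confidence interval excludes that drop.

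Should others decline, write that targeting HERV-H lowered several families and IL-6. HERV-H might start the process while supplying little of the active RNA. Should they stay level, your specificity claim covers the tested families.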